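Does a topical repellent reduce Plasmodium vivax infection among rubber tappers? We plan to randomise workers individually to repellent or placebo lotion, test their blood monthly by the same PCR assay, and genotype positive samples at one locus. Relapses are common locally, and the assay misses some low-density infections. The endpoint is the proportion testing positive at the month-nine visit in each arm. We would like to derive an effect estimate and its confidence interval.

Each worker tested at month nine supplies one directly observed result, positive or negative. If workers are independent, the number of positives x among n tested in an arm is binomial. Observed prevalence is therefore p = x/n, with estimated variance p(1 − p)/n.

The arms are independent, so their variances add. The effect is p₁ − p₀, and its standard error is

SE = √[p₁(1 − p₁)/n₁ + p₀(1 − p₀)/n₀].

With reasonable numbers of positives and negatives, the 95% interval is the difference plus or minus 1.96 SE.

Trouble with such records arises when one infers what happened between visits. In simulated vivax cohorts typed at one locus, a model that reconstructs hidden infection histories with constant relapse rate and detectability underestimates blood-stage duration and time to relapse. Those estimates need testing against simulated known values.

Neither quantity appears anywhere in this derivation. A month-nine positive counts once, whether it is a new, continuing or relapsed infection. Calculate the difference in observed prevalence and report it with its ordinary confidence interval.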